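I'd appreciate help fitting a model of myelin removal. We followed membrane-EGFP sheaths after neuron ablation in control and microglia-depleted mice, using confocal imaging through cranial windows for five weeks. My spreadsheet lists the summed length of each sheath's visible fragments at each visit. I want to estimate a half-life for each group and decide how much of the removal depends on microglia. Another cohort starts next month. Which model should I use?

Secure the lengths before fitting anything. Once the axon dies, bright sheath fragments may remain joined by dim membrane that escapes confocal detection. Your sums would then decline too early, shortening the half-lives. If depletion changes how sheaths thin, it could also mimic or hide an effect on removal.

Image next month's cohort by two-photon excitation at 920 nm, baseline included, with settings that reveal bridges in axonless sheaths. Search apparent breaks in contrast-enhanced single slices. Keep dim connections in the length, excluding only lost ends and signal-free intervals beyond roughly 1.5 µm. Compute 100 × current length / baseline length, then model time to 50% remaining, allowing for visit intervals, sheaths that never reach it, and clustering by mouse.

There is no established correction factor, and two-photon detection has limits too. Gauge your own bias with same-session imaging in both modes, covering healthy and degenerating sheaths in each group. Meanwhile, the spreadsheet can show that sheaths outlast axons, but its half-lives are probably minimum estimates.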